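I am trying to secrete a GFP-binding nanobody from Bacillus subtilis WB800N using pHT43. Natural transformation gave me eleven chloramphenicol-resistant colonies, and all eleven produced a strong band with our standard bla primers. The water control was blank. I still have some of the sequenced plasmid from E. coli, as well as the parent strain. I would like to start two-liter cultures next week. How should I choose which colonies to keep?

Keep those from which you can recover intact, free plasmid. Your bands cannot identify them, because WB800N has a pBR322 derivative at ispA containing bla, the ColE1 origin, part of tetA, and a neo-disrupted cat. The parent should amplify too. Your vector can also recombine with that DNA, leaving resistant cells with only the marker or an integrated nanobody cassette.

1. Restreak several candidates, and test the parent alongside them throughout.
2. Amplify a vector-insert junction, which establishes the cassette's presence but not its location.
3. Patch onto neomycin. Sensitivity suggests replacement of the disrupted cat, although resistance does not rule out integration.
4. Treat cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep.
5. Run uncut and digested samples beside your sequenced plasmid. This is the deciding test: require free plasmid and every predicted fragment, with neither in the parent.
6. Freeze only clones that pass, and recheck after expression.

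The frequency of integration is unknown, so screen several. If none passes, move to the markerless host KO7.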